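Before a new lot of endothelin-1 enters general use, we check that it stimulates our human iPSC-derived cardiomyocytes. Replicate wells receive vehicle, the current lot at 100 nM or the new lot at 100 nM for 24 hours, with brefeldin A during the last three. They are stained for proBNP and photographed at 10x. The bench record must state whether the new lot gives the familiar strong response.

Counting proBNP-positive cells is standard, although it can overlook moderate agonists, which need transcript measurements before being declared inactive. This check concerns only full-dose endothelin-1, whose strong response staining readily detects, so count as usual.

1. Apply one perinuclear intensity cutoff throughout, so that percentages are comparable.
2. Verify that the current lot clearly exceeds vehicle, which shows that the cells respond.
3. Accept the new lot if it matches the current one within normal assay variation. Disregard cell size, because working endothelin-1 need not enlarge these cells.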